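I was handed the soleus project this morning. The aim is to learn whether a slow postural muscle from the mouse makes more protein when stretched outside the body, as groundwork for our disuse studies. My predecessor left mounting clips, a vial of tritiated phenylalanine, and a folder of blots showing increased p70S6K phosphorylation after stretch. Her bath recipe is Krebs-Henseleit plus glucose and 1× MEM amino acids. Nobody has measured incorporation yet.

I am tempted to inherit her recipe, but the folder only tells me that signaling works in it. In mouse EDL, that bath can give a phosphorylation response with no detectable extra synthesis, whereas high-glucose DMEM supports both. If I got flat counts, I might blame fiber type for something the bath had done.

So I'll start in DMEM with 25 mM glucose. Just topping up leucine would be guesswork, as the ingredient responsible is unknown. The evidence is narrow, too, coming from one lab and a different muscle, so soleus needs its own pilot.

I'll find its optimal length, preincubate for half an hour, and try 90 minutes of intermittent 15% stretch against resting partners, refreshing the warm, gassed medium every 30 minutes. The last change gets 2.7 mM total phenylalanine and 10 µCi/mL tracer. My rate will be washed-pellet cpm per mg protein, divided by bath cpm per nmol phenylalanine and by 0.5 hours.

Her blots need repeating in DMEM. I'll size the main experiment only after I see incorporation itself increase.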